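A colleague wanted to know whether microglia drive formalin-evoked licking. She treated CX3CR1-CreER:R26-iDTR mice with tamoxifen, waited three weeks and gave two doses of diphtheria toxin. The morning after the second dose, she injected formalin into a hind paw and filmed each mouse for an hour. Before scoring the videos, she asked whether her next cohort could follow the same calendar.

She should move the session to three days after the last dose. Despite the three-week wait, the toxin kills dorsal root ganglion macrophages, which also promote pain, so her videos probably reflect the loss of both populations. By day 3, ganglion macrophage numbers have recovered while spinal microglia remain largely absent. Evidence for this timing is thin, so she should stain spinal cord, ganglia and paw skin from the tested mice, expecting depletion only in the cord. Reduced second-phase licking with an intact first phase would not prove selectivity, because macrophage loss can also produce it.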